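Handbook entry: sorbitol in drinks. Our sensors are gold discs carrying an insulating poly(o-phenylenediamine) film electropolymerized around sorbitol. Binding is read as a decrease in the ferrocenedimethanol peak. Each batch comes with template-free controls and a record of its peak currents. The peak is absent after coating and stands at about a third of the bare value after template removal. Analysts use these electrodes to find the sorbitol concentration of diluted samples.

1. Look at the peak after template removal. Very thin films can become so open on extraction that ferrocenedimethanol reacts almost freely and misses rebinding. Ours still hold it to a third of the bare current, so keep the usual probe.
2. Record each electrode's starting peak, I₀, because individual films differ.
3. Rinse with a fixed volume of water, then incubate in stirred, probe-free standard or sample until the response levels off. Reaching the plateau makes small timing errors unimportant.
4. Rinse identically and record the new peak, I. Uneven rinsing removes different amounts of bound sorbitol.
5. Calculate S = (I₀ − I)/I₀ to allow for differences in starting current. Plot S against log concentration for the standards, read off the unknowns and correct for dilution.
6. Treat the template-free controls in the same way, since nonspecific adsorption also lowers the peak.
7. Include blanks, spiked drinks and a related compound such as mannitol. These reveal drift, matrix effects and cross-reaction.
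8. Take a fresh film for every measurement unless reuse has been validated, because repeated extraction can make responses erratic.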